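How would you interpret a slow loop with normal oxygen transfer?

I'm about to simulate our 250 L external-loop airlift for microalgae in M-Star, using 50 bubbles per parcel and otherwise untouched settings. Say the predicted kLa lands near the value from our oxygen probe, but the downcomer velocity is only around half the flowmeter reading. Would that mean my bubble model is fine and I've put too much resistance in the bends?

Your parcels alone can produce that pattern. M-Star's default gives 50 grouped bubbles the push of about seven, the square root of their number. In a pilot airlift, this halves velocity relative to individual tracking while barely raising kLa.

Rerun with only the third-law coupling exponent changed to 1. A clear speed-up confirms that it was limiting flow. Keep parcels small, and check both outputs against ungrouped bubbles. (In industrial vessels, use 0.9 if 1 is unstable, though it may not restore everything.) Leave the bends alone for now, and keep the setting that best fits both instruments.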